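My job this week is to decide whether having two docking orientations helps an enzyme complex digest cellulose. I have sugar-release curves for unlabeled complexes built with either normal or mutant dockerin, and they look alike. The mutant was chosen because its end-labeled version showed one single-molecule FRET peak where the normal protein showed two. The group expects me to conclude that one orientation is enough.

First I must measure the mutant's orientations with and without dye in a separate assay, by pulling if their force traces differ. An end label can disfavor one orientation enough to finish what a weak mutation started, while the normal protein still shows both. Our digestions contained no dye, so the "lost" orientation might have remained the main one. Matching curves would then say little.

If the unlabeled mutant really binds one way, I can interpret the digestions. Otherwise, we need a stronger mutant before answering.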